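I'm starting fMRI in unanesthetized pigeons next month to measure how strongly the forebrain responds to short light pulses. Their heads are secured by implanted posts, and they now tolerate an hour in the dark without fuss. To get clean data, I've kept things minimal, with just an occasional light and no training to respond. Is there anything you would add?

Add a drink to each pulse, because comfortable pigeons fall asleep, which probably shrinks the signal. Get approval to take away water the night before, present roughly 0.2 ml at the beak for one second per light, and give water back after the session. Your posts will hold the head still while they sip. Handle reward effects by recording jaw movements and sticking to the entopallium, their primary visual area, accepting that the response includes water. Should the jaw go quiet, check whether the bird is drowsy or full.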